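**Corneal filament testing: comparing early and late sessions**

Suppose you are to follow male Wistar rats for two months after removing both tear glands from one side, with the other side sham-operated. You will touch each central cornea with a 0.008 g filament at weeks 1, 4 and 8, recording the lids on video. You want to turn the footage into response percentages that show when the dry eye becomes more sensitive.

**What can go wrong:** Accepting any blink near the touch makes the dry eye look hypersensitive from the first session. At week 1, it actually blinks less than the sham eye under pressure, but often blinks as the filament comes away. Sham eyes seldom do that. By weeks 4 and 8, the dry eye exceeds sham with or without release blinks.

**How to check:**

1. Fix the hold time and release window. Pilot footage showing the tip and lids may help you choose them.
2. Give ten presses per eye, logging pressure and release blinks separately.
3. For every session, calculate the percentage of presses with each kind, and a pooled percentage with either. Count each press once in the pooled figure.
4. Compare release blinks with blinks in equally long untouched intervals, since dry eyes blink more anyway.

**What to report:** The cause of release blinks is unknown, so label them neither pain nor artifact. Where the pressure and pooled comparisons agree, state your rule and continue. Where they conflict, present both, and don't date the onset of hypersensitivity from the pooled figure alone.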